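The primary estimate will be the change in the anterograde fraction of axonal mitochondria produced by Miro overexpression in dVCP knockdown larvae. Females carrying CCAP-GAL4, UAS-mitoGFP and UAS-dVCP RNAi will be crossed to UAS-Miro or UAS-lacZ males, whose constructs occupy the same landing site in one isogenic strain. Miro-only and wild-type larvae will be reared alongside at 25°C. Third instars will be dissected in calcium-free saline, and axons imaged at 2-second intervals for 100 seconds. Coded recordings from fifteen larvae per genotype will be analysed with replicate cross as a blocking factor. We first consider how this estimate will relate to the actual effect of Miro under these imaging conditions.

I need to work out what separates the Miro larvae from the lacZ larvae besides Miro. Crossing in a transgene brings paternal chromosomes with it, and these could soften the knockdown phenotype and resemble rescue. Here, though, both sets of fathers come from one isogenic strain, the constructs disrupt the same site, and the mothers share a genotype. A modifier would have to have arisen in just one paternal stock and be strong enough to shift transport as a heterozygote. That is unlikely, so background should cancel.

Next I wonder whether an extra UAS construct could draw GAL4 away from the hairpin and weaken the knockdown. That would matter against knockdown alone, but UAS-lacZ provides the same additional target, so any dilution of RNAi or mitoGFP should be closely matched. For lacZ to be a poor baseline, it would have to alter transport appreciably itself, which I have no reason to expect.

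Calcium-free saline could affect the size of Miro's contribution, since Miro senses calcium. I would not assume that this cancels, but the quantity sought is the effect under these very conditions, so it introduces no bias.

I therefore expect the Miro-minus-lacZ difference to estimate the actual effect of Miro overexpression on the anterograde fraction in knockdown larvae, with sampling error but no appreciable systematic bias in either direction. The Miro-only and wild-type larvae will help show whether a similar shift occurs with dVCP intact, and the primary comparison stands as designed.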